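How much of a specimen must survive for us to detect it? Formalin and paraffin processing are widely assumed to extinguish fluorescent proteins, so histologists turn to lengthy antibody stains. Yet strongly expressing cells can still glow once the wax is removed, probably because a fraction of a plentiful protein is enough.

In expansion microscopy, stained brain sections are set in gel, digested with protease and swollen. Staining again after digestion sounds pointless, but it can brighten the image, possibly because antibodies find surviving fragments. In both cases, a useful measurement is easily dismissed untried.

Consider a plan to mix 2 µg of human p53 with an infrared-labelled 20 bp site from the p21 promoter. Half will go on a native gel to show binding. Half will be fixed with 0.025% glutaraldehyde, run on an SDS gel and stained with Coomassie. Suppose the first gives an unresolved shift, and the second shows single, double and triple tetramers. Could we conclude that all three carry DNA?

This design looks for DNA only before the harsh step, as though none could remain afterwards. But treatment that wrecks a structure often spares enough of a held component to detect. SDS corresponds to the paraffin processing or protease, and the duplex to the signal written off. The stated results would not justify the conclusion, because p53 forms ladders without DNA, and the evidence that could decide it would go unread.

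Although glutaraldehyde reacts poorly with duplex DNA, a short duplex stays with mildly fixed p53 through cold SDS electrophoresis. Whether it is bonded or trapped is unknown. Fix for 20 minutes, add sample buffer without heating, and run a 4–12% MOPS gel at 4°C. Scan the dye before staining, then overlay the images. Include protein alone and a binding-defective mutant, both of which should oligomerize without carrying dye. Conclude that an assembly carries DNA where dye coincides with its band, starting with the tetramer near 260 kDa.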